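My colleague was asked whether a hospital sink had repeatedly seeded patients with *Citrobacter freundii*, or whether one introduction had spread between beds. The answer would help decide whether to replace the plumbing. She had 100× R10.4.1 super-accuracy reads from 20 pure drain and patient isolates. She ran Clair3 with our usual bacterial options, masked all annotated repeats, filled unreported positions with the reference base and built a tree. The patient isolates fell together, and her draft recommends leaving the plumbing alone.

The recommendation depends on a few branches, and the SNPs defining them may be incomplete. Our options include `--haploid_precise`, which removes anything Clair3 considers heterozygous, including some real, well-covered variants. Loss from all carriers can collapse separate introductions into one group. Loss from only some, followed by filling with the reference, invents differences.

Recounting her current sites would repair only the second error. Letting every heterozygous call through would add many more false SNPs than it recovered true ones. The essential revision is an independent set of candidates.

1. Keep the mapping approach, with a close, complete reference. Confirm that Clair3 used the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`.
2. Run PACU or BCFtools on those alignments.
3. Filter the outputs separately, starting near 0.8 allele frequency and choosing quality thresholds from each score distribution. Quality 30 and frequency 0.9 are too severe.
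4. Pool sites across both callers and all isolates, then recount each site in each isolate. Enter N unless both strands give a clear majority.
5. Where callers disagree, rerun Clair3 without the haploid option. Reinstate a heterozygous call only if the other caller and the reads back it.
6. Lift the mask from repeats with unique mapping and normal depth, because long reads can resolve informative SNPs there.
7. If recombination needs removing, run Gubbins on each call set and compare what it excludes.
8. Compare actual sites and alleles, build a tree per caller, and treat conflicting branches as unresolved.
9. Check the patient cluster with polished assemblies, and compare both approaches with Illumina on several isolates, since neither wins in every organism.

The pooling and rescue have not been benchmarked, and both callers can share basecalling errors. If the placement of the drain isolates changes between analyses, the report should say that sequencing has not settled the plumbing question.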